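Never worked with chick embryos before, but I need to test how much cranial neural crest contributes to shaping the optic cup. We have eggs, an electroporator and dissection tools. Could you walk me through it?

I'd remove the cranial neural folds before the crest migrates, then measure the optic cups two days later. Spend your first couple of dozen eggs practicing windowing and staging.

Incubate eggs on their sides at 38°C with humidity for about 28 to 32 hours, aiming for four to six somites (HH8 to just before HH9). Withdraw 2 to 3 ml of albumen, cut a window through tape, and inject nontoxic India ink, diluted 1:10 in Ringer's, beneath the embryo for contrast. Open the vitelline membrane and use a sharpened tungsten needle to trim the dorsal folds from the mid-diencephalon through rhombomere 2. Remove both sides, since crest crosses the midline. For shams, do everything except cut the folds.

Add a few drops of Ringer's with penicillin and streptomycin, seal tightly, and reincubate without rocking. Drying is the main avoidable killer, so open one egg at a time. Expect to lose perhaps half initially, and operate on 20 to 25 per group to get ten.

Fix a few extras at HH12 to 13 and stain with HNK-1 to confirm crest depletion, because the remaining crest can fill small gaps. Fix the rest at HH18 to 20 in 4% paraformaldehyde, photograph them, and section in a consistent plane. Measure cup depth, opening width, lens position and the shape of the fissure, which is normally still open. Score blind, match stages by trunk and limbs, and count embryos rather than eyes. Pax2 and Mitf staining will show whether patterning also changed.

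Large ablations disturb the forebrain too, so eye defects could be secondary. Check whether they persist with smaller ablations that leave the brain looking normal. The electroporator is best for an independent follow-up: introduce a fluorescent FoxD3 or Sox10 morpholino at about 0.5 to 1 mM, alongside a control morpholino. Knockdown needs early delivery and is mosaic, so surgery gives the better first estimate of how much crest matters.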